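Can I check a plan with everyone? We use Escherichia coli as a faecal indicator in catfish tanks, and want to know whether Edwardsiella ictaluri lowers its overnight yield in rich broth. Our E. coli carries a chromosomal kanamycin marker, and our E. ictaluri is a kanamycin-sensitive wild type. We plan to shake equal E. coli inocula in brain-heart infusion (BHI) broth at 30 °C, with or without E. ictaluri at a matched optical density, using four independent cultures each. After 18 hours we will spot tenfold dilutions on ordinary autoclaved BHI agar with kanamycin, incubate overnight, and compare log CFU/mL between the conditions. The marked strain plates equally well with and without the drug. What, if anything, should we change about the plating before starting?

The count needs to reflect how many E. coli were in each flask, so I am looking for anything that would make them plate differently after sharing the broth. Spots from the mixed cultures will also carry E. ictaluri and whatever it has released, which could in principle continue acting on the agar.

An overnight E. coli culture in BHI should reach roughly a billion cells per mL or more, putting countable spots around the hundred-thousandfold or millionfold dilution. Even with a substantial loss of yield, any dissolved inhibitor would be enormously diluted. The accompanying E. ictaluri cells would be sparse and stopped by kanamycin, so continued killing by contact seems unlikely.

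Resistant E. ictaluri could inflate the count, but spontaneous mutants should be far too rare at those dilutions. This species also usually needs about two days to form small colonies, whereas E. coli will be countable the next morning. A chromosomal marker is unlikely to transfer at a frequency that matters.

Could the mixed culture leave E. coli injured and less able to recover? Equal plating with and without kanamycin doesn't strictly cover that, and autoclaved media can contain some peroxide. However, BHI is a forgiving recovery medium, stationary E. coli is well equipped with catalase, and these cells already contain their resistance enzyme. Nothing about 18 hours of shaking at 30 °C with this partner points to the severe injury that would justify supplemented agar or a recovery step. Competition for nutrients in the flask may well lower the yield, but that is part of the effect being asked about.

I would go ahead with the plating unchanged, counting spots with well-separated colonies and treating each independent culture as one replicate. My only check would be to spot E. ictaluri alone on the same kanamycin agar during the run, to confirm that the selection holds. I am quite confident that a clear difference in counts would reflect what happened in the broth.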